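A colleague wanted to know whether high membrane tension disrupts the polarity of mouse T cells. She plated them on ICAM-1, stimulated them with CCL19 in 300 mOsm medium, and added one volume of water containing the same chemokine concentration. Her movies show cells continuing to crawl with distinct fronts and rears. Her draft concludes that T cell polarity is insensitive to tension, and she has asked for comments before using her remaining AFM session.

The conclusion requires evidence that tension increased, and adding water does not supply it. In stimulated neutrophil-like HL-60 cells, halving osmolarity can leave tether force and polarity intact, whereas quarter-strength medium raises force and collapses polarity. Her T cells may likewise be compensating. Their scarcity of caveolae does not rule this out.

Findings differ between laboratories, and the HL-60 doses may not transfer, so she should use the AFM session to find an effective dose in her own cells.

First, she should try 150, 100 and 75 mOsm alongside an isotonic addition, holding CCL19 constant. The water required is V(C₀/C − 1), where V is the initial volume and C₀ and C are the initial and desired osmolarities. That means one, two and three volumes. Imaging comes first, with persistent fronts flagging doses that may still be buffered.

Next, she should measure each cell before dilution and about five minutes into it. A cantilever coated with concanavalin A is pressed on at 100 pN for 5–10 seconds, withdrawn 10 µm and held until the tether snaps. That step gives the static force F. Traces with several steps reflect several tethers and must go, as must tethers older than 15 seconds, which can contain actin. Apparent tension is F²/(8π²B), with bending rigidity B assumed constant at about 2.7 × 10⁻¹⁹ J.

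She should then repeat the movies at the gentlest dilution that consistently increases force in paired readings. Loss of membrane WAVE2 and increased Akt S473 phosphorylation would be supportive, if T cells share those responses.

Finally, any polarity effect needs confirmation at normal osmolarity, for example by 40% radial stretch against a pre-stretched substrate control. For now, her draft can say only that polarity survived a twofold dilution.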